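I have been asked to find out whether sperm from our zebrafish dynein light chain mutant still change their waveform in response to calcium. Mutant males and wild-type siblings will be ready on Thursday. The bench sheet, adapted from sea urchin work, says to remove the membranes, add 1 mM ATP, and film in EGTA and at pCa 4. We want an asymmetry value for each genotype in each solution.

The 1 mM ATP is what catches my eye. In demembranated zebrafish sperm, extra ATP quickens the beat while leaving fewer cells active, and calcium sharpens that loss. At pCa 4, even 150–200 µM can leave nothing moving. I could end up with two motionless genotypes and no comparison, so I will start at 50 µM.

My base will be 30 mM HEPES-NaOH at pH 7.2, 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. I will demembranate in 20 volumes of base with 0.1 mM EGTA, hold the cells on ice, and finish within an hour. Reactivation takes 10 volumes of base with ATP, 50 µM ADP to reduce frequency scatter, and either 0.1 mM EGTA or 0.1 mM CaCl₂, nominally pCa 4.

The cutoff rests on little evidence and may shift with buffer, so my first job is to try wild-type sperm at 50, 100, 150 and 200 µM ATP in both solutions, with ADP unchanged. I will record the fraction beating and the frequency separately. Whichever level gives the most steady beaters in calcium becomes the level for both genotypes in both solutions, however slow it looks.

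Then I will film cells stuck by the head, with tails free, at about 100 frames per second. For each flagellum I will trace at least five frames across one cycle, pool the tangent angles, and fit θ(s) = κs + b against arc length s. My asymmetry value is |κ|. Residuals should swing evenly about zero; if they are skewed, I will analyze flagellar regions separately.

Wild-type flagella should be nearly symmetric in EGTA, and slower and more lopsided in calcium. If only the calcium slides stall, I will lower ATP before interpreting that. My report will give the fraction beating beside the waveforms and state that these frequencies are not physiological.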